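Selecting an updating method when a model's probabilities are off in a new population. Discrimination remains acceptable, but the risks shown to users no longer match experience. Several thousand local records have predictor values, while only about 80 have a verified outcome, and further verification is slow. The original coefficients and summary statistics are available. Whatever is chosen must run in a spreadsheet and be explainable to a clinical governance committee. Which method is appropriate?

Use an intercept update, also called recalibration in the large. It corrects the overall risk level, preserves patient ranking and estimates just one number, which is about all that 80 outcomes can support.

Calculate each verified patient's original linear predictor, LP, and set the new risk to 1/(1+EXP(-(LP+a))). Use Goal Seek to find the value of a that makes the predicted risks sum to the observed number of events. The committee can be told that everyone's odds are multiplied by one local factor.

First check units and coding, and how those 80 were chosen. If verification favoured high scorers or sicker patients, weight by the inverse of the selection probability where known, or verify a fresh random sample. The thousands of unverified records can show differences in case mix and how many people would cross action thresholds, but cannot establish calibration. Estimating prevalence from them by expectation-maximisation is best kept as a sensitivity analysis. It assumes that predictor distributions within cases and non-cases are unchanged, and even small departures can bias it, however many records you have.

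If risks are clearly too extreme at both ends, fit a slope as well, though it will be imprecise until you approach 100 events and 100 non-events. If you have very few events but a trustworthy local prevalence from representative confirmed diagnoses, choose a so that the mean prediction across all records matches it. Avoid refitting individual coefficients.

Present observed against predicted risk in three groups, with a bootstrap interval for the adjustment, and test it on the next verified patients.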